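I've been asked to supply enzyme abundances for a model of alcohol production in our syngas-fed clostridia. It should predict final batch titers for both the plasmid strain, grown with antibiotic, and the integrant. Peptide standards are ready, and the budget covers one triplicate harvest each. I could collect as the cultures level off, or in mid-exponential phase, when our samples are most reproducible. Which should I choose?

Whichever number I supply, the model will apply it to the entire batch. Treating something as a constant is risky if it drifts, and worse if it drifts differently in the things being compared, because the errors then don't cancel.

I'm tempted to call anything that happens after exponential growth a nuisance. But these two kinds of strain can look alike early and part company by stationary phase, the plasmid pathway losing its share of protein despite the antibiotic while the integrated one gains. I don't know why, and there isn't much evidence. With early values, though, I could overstate the plasmid strain's capacity, and the model would blame any titer gap on kinetics.

The late change may be the very thing the model needs, so I'll take the plateau. I'll locate it for each strain with a pilot in the same vessels, then harvest on entry to stationary phase, with gas available and density not yet falling. I'll label the values as late abundances, since one harvest can't tell faded expression from expression that was always weak.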